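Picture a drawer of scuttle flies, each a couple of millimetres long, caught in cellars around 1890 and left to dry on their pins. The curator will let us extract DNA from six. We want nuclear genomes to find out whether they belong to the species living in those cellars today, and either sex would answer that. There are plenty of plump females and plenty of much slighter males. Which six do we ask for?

Most of you want the females, because more tissue means more DNA. I would take the males. At this scale, how well the DNA survived appears to outweigh how much there was, perhaps because a plump body stays moist and rots for longer. A milligram of fly can be plenty, even at this age. If you must include females, save most of your spare sequencing for them. Labs disagree about this pattern, though, so sequence lightly first and compare autosomal quality in any males and females that were collected together.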